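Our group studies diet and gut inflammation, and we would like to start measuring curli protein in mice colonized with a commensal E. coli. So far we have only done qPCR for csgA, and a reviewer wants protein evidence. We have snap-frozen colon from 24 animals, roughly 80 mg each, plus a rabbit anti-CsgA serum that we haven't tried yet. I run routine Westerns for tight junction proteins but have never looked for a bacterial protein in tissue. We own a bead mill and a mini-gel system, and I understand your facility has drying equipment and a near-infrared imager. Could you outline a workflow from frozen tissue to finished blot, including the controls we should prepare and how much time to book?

I would enrich the SDS-insoluble material and give it three rounds of formic acid, because curli survives boiling in SDS and, in tissue, can stay in the well after one round. This applies to Salmonella and is untested for E. coli, so first pilot zero, one and three rounds on spare tissue.

Bead-mill about 40 mg, unrinsed, in 0.5 mL cold PBS with protease inhibitors. Remove the beads, add SDS to 2%, boil for 10 minutes and spin at 16,000 g for 20 minutes at room temperature. Wash the pellet twice with water. Resuspend in 500 µL of 90% formic acid in a hood, freeze at −80°C for an hour and lyophilize for 24 hours in acid-compatible equipment. Repeat twice with fresh acid.

Dissolve in 40 µL sample buffer, adding a little Tris base if it turns yellow. Spin, run equal tissue equivalents unboiled on a 15% gel and transfer, wells attached, to 0.2 µm low-fluorescence PVDF. Try the serum at 1:5,000 overnight, then near-infrared anti-rabbit at 1:15,000. Expect monomer near 15 kDa and dimer near 30 kDa. Specific signal confined to the well calls for further rounds.

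Validate the serum on your strain and a csgA mutant, grown on YESCA agar for 48 hours at 26°C and acid-treated once. Include uncolonized colon, a sample without acid, and a dilution series of curliated cells in control homogenate to estimate your detection limit, though these may dissociate more readily than tissue curli. If tissue signal is weak, try feces or cecal contents, which carry more bacteria.

Allow one to two weeks each for the pilot and samples, booking four days of lyophilizer time and one hour of imaging per batch.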